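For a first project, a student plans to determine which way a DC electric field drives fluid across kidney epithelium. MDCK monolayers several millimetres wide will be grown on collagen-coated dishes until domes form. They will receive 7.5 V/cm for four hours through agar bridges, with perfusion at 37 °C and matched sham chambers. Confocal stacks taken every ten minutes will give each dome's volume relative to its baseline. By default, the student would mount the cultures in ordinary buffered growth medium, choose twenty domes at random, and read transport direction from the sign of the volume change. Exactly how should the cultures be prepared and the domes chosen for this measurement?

I can read dome volume as transport across the epithelium only if the dome remains the same sealed compartment. A hemisphere of 50 µm radius holds about 260 pL. A flux of a few tenths of a microlitre per square centimetre per hour moves its surface a few micrometres per hour, so I expect volume changes of tens of percent over the run. What else is that large?

At roughly 15 mS/cm, the field deposits about 0.8 W/cm³, which a shallow perfused chamber can shed. Agar bridges and perfusion deal with electrode products, so ordinary buffered medium is fine. The field drops 75 mV across a 100 µm dome, enough to alter transport, although it polarizes the two sides oppositely and volume gives only the net result.

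But MDCK sheets also migrate collectively in fields of this strength. From memory, speeds are tens of micrometres per hour, giving around 100 µm in four hours, a whole dome diameter. A spontaneous dome is just a patch where adhesion has failed. Moving cells can peel it wider, merge it with another or open a drainage path beneath the sheet. It could therefore shrink even while inward pumping increased. Shams have no directed migration, and choosing twenty domes at random does not average away a shared bias.

Picking only domes that stay still would select on the response, while cytoskeletal inhibitors would alter tension and junction leakiness. I would rather restrain the tissue physically.

Migration poses a real risk of giving the wrong sign, so I would change the preparation. I would pattern collagen into islands a few hundred micrometres wide on a non-adhesive background, each with a small non-adhesive centre to fix the dome's base. I would then choose twenty stable, single domes at random before stimulation, spread across independent chambers, with identically patterned shams. My one precaution would be to check the stacks for base movement or rupture, reporting those failures and interpreting volume as net transport only up to that point.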